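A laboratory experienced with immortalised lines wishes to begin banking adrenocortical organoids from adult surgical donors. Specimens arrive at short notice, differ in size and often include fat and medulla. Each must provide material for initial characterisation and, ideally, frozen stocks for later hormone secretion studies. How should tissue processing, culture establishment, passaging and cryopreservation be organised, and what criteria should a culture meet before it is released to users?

I would bank mainly at passage zero and treat organoids as short-term cultures made from those stocks, because adult cortex expands only until about passage three.

1. Arrange consent in advance and keep reagent kits ready. Record diagnosis, steroid exposure and ischaemia time, and process within a few hours.
2. Remove fat and grey medulla. Fix one piece and snap-freeze another, then prioritise frozen stocks when specimens are small.
3. Digest with 2 mg/mL collagenase and 0.1 mg/mL DNase for 30 to 60 minutes at 37 °C, leaving small clusters.
4. Freeze 0.5 to 1 million cells per vial in 90% serum with 10% DMSO at 1 °C per minute, then store in vapour-phase nitrogen.
5. Let about 30,000 cells per well self-assemble in low-attachment 24-well plates, in serum-free organoid medium with WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Avoid Matrigel domes, where cells tend to grow adherently and be lost at passaging. Split only growing cultures, gently at 1:2 initially, adjust to each donor's yield and requalify afterwards.
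6. Release each lot on a thawed test vial, for use by passage three. Reasonable starting criteria are at least 70% viability, reaggregation within a week, mostly SF-1-positive cells, minimal chromogranin A staining and at least a twofold cortisol rise after 24 hours with 10 nM ACTH. Require negative sterility and mycoplasma tests and a donor-matched STR profile.

Expansion after thawing is uncertain, so compare fresh and thawed growth and ACTH responses for the first three donors. If freezing abolishes the response, supply fresh aggregates for secretion work.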